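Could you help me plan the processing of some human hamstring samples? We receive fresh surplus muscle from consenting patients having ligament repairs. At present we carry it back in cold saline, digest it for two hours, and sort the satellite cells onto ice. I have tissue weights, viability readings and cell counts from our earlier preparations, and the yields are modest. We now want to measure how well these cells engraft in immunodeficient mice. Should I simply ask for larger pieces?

Change the isolation first. Warm digestion switches on p38 and JNK, stress kinases that drive premature activation and death. Extra tissue would suffer the same injury, and ice at the sorter arrives too late. What matters most is blocking both kinases throughout and limiting digestion to about 40 minutes.

1. On the day, dilute DMSO stocks into your buffers. Full strength means 10 µM SB202190 for p38 plus 2.5 µM SP600125 for JNK.
2. Collect the muscle into HBSS with 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
3. Mince it in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
4. Incubate at 37 °C, shaking gently every 10 minutes.
5. At 20 minutes, let the pieces settle and move the liquid into ice-cold HBSS/BSA with full-strength inhibitors. Digest the pieces for 20 minutes more in fresh solution.
6. Combine the fractions, pass them through a 40 µm strainer and centrifuge at 300 × g for 10 minutes.
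7. Lyse red cells for 10 minutes with full-strength inhibitors, and wash at one-tenth strength.
8. Stain on ice for 45 minutes. Sort live, lineage-negative, CD34-negative cells positive for CD29, CD56 and α7-integrin. Staining, sorting and collection buffers all need full strength.

The human evidence is thin and does not separate the inhibitors' effect from that of shorter digestion. Split a sample, therefore, and process half identically with DMSO alone. The treated half should show weaker phospho-HSP27 and phospho-c-JUN staining after digestion, better viability and more cells per gram. FOS induction and an early drop in PAX7 protein can occur even when the drugs are working. If too few cells come free, run a time course and adopt the shortest digestion that supplies enough.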